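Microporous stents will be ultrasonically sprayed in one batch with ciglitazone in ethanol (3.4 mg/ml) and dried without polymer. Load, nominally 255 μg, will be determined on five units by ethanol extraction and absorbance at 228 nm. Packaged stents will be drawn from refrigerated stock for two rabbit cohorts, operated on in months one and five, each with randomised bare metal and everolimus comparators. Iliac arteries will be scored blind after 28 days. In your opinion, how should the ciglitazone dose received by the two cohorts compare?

If your second cohort received less drug without anyone noticing, the step to suspect would be storage, since neither the initial assay nor the comparator stents would reveal a change. Absorbance at 228 nm could also count degradation products as ciglitazone.

To matter, though, the loss would have to exceed the variation between sprayed stents, perhaps roughly 10 to 20%, in four extra months. Ciglitazone is a nonvolatile, reasonably stable solid, and cold, dry, packaged storage gives it little opportunity to react or escape. A polymer mainly controls release and adhesion, and is not needed to preserve such a compound. I would expect a loss of a few percent at most.

The bare coating could shed during handling and delivery, so the implanted amount may be below 255 μg. That loss should be similar in both cohorts, however, because they share a batch and a procedure.

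I would expect the two cohorts to receive essentially the same dose, within ordinary variation between stents. Keep the packages sealed and dark, and let them reach room temperature before opening. HPLC on a few spare units in month five would document stability, but the plan is reasonable as it stands.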